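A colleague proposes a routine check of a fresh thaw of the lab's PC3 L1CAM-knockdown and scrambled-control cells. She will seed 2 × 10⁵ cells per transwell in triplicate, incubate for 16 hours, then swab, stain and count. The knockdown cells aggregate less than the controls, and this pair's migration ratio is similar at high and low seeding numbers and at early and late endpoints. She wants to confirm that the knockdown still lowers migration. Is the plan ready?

Run the dense overnight assay as written, with the scrambled controls on the same plate. The deciding fact is that these cells give a similar ratio across densities and times.

A difference in aggregation would otherwise be a reason to ask for a second, sparse and shorter assay. C4-2 cells overexpressing L1CAM show why: they migrate less than controls when seeded densely and left longer, but more when seeded sparsely and stopped early. For a pair whose adhesion differs and whose response to the protocol is unknown, one set of conditions can give a misleading direction.

For this pair, that question is already answered. Another arm would use cells and inserts without changing how a routine check is read, and reduced clumping is no reason in itself to distrust the overnight count.

She should load equal numbers of viable cells, count the same pattern of fields on every membrane, and divide the knockdown mean by the control mean. A ratio below one is expected. The plan is approved without additions.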